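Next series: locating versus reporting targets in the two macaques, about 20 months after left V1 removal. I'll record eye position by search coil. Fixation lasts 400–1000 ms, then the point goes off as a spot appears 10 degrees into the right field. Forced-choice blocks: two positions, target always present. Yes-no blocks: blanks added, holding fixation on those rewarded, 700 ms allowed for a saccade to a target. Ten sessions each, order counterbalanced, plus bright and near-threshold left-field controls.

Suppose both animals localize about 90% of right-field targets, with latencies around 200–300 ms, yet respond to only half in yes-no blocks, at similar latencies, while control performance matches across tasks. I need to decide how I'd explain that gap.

I first wonder whether the deadline turns slow detections into misses. Explaining the gap would require some 40% of trials to take over 700 ms, yet latencies sit around 200–300 ms in both tasks. That would need a separate, very slow population of responses, so I doubt it.

What else differs? Forced choice permits guessing, whereas yes-no rewards staying still when unsure. The matching near-threshold controls argue against general reluctance or misunderstanding, but caution needn't cancel across hemifields, since each animal could set a stricter criterion for its damaged field. Roughly, 90% localization implies a d′ of 1.8, and 50% hits gives the same sensitivity if false alarms are about 3–4%. Criterion alone could therefore cover the gap.

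I'd explain this as a lesion-specific, blindsight-like dissociation: surviving pathways, probably involving the superior colliculus, guide saccades to targets that the animals often treat as absent. A conservative right-field criterion probably contributes, so I wouldn't claim that the percentages prove absent awareness. I'd calculate d′ using rightward false alarms on blanks, and vary blank frequency or reward to trace an ROC curve. If yes-no sensitivity remains below the forced-choice prediction, detection is impaired beyond response bias.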